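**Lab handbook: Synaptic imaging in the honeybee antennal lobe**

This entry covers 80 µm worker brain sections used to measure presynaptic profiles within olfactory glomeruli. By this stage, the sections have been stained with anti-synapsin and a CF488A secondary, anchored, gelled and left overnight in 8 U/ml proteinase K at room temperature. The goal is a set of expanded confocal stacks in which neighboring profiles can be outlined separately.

1. Postpone swelling for at least four days. Processing removes fluorescence and expansion dilutes it, so proceeding directly risks faint images.
2. Rinse thoroughly in PBS, because residual protease attacks antibodies.
3. Reapply anti-synapsin at 1:50 for two days at 4 °C. Binding sites can outlast digestion, and restaining can substantially strengthen the signal.
4. Wash, then reapply secondary at 1:250 for two days at 4 °C to supply fresh dye.
5. Wash and expand. Compare with once-stained and no-primary gels, since the benefit is documented only qualitatively.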